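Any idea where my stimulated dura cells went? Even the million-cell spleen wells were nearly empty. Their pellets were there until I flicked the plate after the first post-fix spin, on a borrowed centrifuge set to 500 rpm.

They almost certainly went out with the flick. On a typical plate rotor, 500 rpm is only about 30 to 50 g, and your protocol probably meant 500 g. Fixed cells pellet less readily, so those pellets would have been very loose.

Next time, set the display to RCF and spin at 800 g for five minutes after fixation, in a V-bottom plate with BSA or serum in the buffer. Pipette off the dura supernatants, leaving 20 to 30 µL, and keep them until you've confirmed recovery. Test this first on spare fixed spleen cells, counting before and after.

Respin today's plate properly and run what remains if you like, but don't trust the counts or rare cytokine frequencies.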